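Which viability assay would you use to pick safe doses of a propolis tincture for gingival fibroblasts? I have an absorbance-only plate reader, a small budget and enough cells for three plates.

I'd use neutral red uptake. It is cheap, reads at 540 nm and suits propolis better than MTT or related assays, because propolis polyphenols can reduce tetrazolium dyes directly and make damaged cells look healthy.

First, dry a known volume of tincture and weigh the residue, so you can express doses in µg/mL. Then run the assay in 96-well plates:

- Seed 5,000 to 8,000 cells per well and leave them overnight, filling the outer wells with PBS to limit evaporation.
- Treat in triplicate for 24 hours, keeping serum constant and ethanol matched at 0.5% or less.
- Include untreated cells, vehicle, 0.1% SDS as a kill control, and a cell-free well at each dose, since propolis resin can stick to plastic and add background.
- Rinse with warm PBS, then incubate for two to three hours with 40 µg/mL neutral red in medium.
- Rinse again and extract with 150 µL of 50% ethanol, 49% water and 1% acetic acid. Shake for ten minutes, read and subtract the matching blanks.

Use the first plate to find the range, with about eight threefold dilutions down from 500 µg/mL. Use the other two on separate days, with twofold steps around the lowest dose where viability starts falling. For later experiments, choose tested doses below the first failure that retain at least 90% of the vehicle signal and normal morphology in both runs. The familiar 70% cutoff for cytotoxicity is too lenient for this purpose. If those experiments will last longer than 24 hours, match that exposure here.

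Distrust any recovery at higher doses, since ethanolic extracts can precipitate in medium, possibly taking harmful constituents out of solution. To check whether your propolis precipitates, read cell-free dilutions in medium at 370 nm before and after a brief spin. A percentage loss that rises with dose indicates precipitation.

Crystal violet is a good substitute if you already have it, or if you want to fix plates and stain later, although it also counts dead cells that remain attached. Sulforhodamine B does the same job with better linearity.

Warm the neutral red medium overnight and spin it before use, because dye crystals are a common cause of noisy readings.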